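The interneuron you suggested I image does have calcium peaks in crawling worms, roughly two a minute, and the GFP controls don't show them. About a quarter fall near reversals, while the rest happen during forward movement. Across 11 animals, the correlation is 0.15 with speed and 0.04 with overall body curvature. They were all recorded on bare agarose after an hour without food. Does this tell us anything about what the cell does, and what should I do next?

It suggests the activity is real, but doesn't yet identify a function. My best bet is that the peaks relate to something within forward runs, such as steering, undulation depth or head swings, which speed and overall curvature can miss. Whole-recording correlations can also be tiny when peaks are sparse, even if each has a reliable effect.

The reversal overlap may be chance. For example, two reversals a minute with a window of four seconds either side would cover about a quarter of the recording.

I'd get more from the existing data first:

1. Watch clips spanning ten seconds either side of 30 or so peaks, mixed blindly with random clips from the same animals. This is the quickest way to find out what to measure.

2. Align behaviour to the onset of each calcium rise, since the peak lags the activity. Examine speed, reversal probability, head bend amplitude, heading change and bending bias. For bias, average signed curvature over one undulation, then look at both its magnitude and its dorsal or ventral direction, because opposite turns cancel.

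3. Separate undulation from turning. They tend to change in opposite directions, so a shift can cancel in overall curvature without showing as bias. Run PCA on pooled segment angles, reconstruct undulation from the first two components (eigenworms) and take the remainder as turning. Average each mode's summed absolute angles around peaks during forward movement, excluding pauses, starting with windows of one to two seconds.

4. Compare all those averages with ones from calcium traces circularly shifted in time, treating the 11 animals as your replicates. Also ask the converse: how often does the behaviour occur without a peak?

5. If nothing emerges, change the conditions. After an hour without food, worms have largely switched from local search to dispersal, and bare agarose offers few sensory cues. Compare animals on food, in the first 15 minutes off food and crossing a lawn edge, then try stimuli suggested by the cell's main sensory inputs. A change in peak rate would point towards a sensory or state signal.

Once you have a candidate behaviour, test it by silencing the cell with HisCl1 on about 10 mM histamine, or activating it with Chrimson. Include non-transgenic worms on histamine and controls without retinal, respectively. That helps distinguish a cell that drives the behaviour from one that merely reports it.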